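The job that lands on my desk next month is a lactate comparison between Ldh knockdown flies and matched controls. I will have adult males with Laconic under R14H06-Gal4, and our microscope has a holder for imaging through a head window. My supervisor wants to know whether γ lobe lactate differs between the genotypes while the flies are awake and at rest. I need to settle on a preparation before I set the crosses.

The usual choice is live imaging, and its flaw is that it is often unnecessary work, chosen in the belief that fixation erases genotype differences. In adult male mushroom bodies, Laconic still separates Ldh knockdown from controls after brief cold paraformaldehyde fixation. If I only needed to know that the genotypes differ, I would fix them.

But I am being asked about awake flies at rest. A difference in fixed brains may reflect a resting pool, or it may reflect lactate made during dissection and early fixation. Whichever is true, a claim about resting levels takes a measurement in living flies, so the usual choice is the right one here.

I will mount each male in the holder, open the head window, and record CFP and YFP from the γ lobes while it rests. After subtracting background, I will average YFP/CFP for each fly, remembering that a higher ratio means less lactate. I will book the live rig and compare those resting ratios between the two genotypes.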